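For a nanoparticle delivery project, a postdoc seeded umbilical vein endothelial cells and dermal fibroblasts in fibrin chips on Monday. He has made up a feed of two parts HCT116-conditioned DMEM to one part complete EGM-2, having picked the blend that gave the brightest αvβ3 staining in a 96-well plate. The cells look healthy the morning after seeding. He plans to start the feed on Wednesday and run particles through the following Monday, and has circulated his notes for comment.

Bright αvβ3 staining arises because tumour secretions push endothelial cells into an angiogenic state. On plastic, more stimulation just looks like a better result. In fibrin, it keeps vessels budding and dilating, so half-strength conditioned medium already makes perfusion doubtful. At his two-thirds, the culture may also peel from the chamber walls.

He should invert the ratio and accept a somewhat dimmer marker. For 6 mL, he needs 2 mL conditioned medium plus 4 mL endothelial medium, made without VEGF and FGF and with the other supplements at 1.5-fold strength. Those two factors should come out of every chip at 24 hours, and conditioning can begin on Wednesday as planned. Controls need an equal share of cell-free DMEM with matching serum.

Laboratories differ over withdrawal, so a few treated and control chips should keep both factors. Others should get one-quarter conditioned medium, since the one-third guideline is only qualitative and his batch may be stronger. Next Monday, he should run 70 kDa dextran first and use a condition whose enlarged, twisting vessels dependably fill from side to side.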